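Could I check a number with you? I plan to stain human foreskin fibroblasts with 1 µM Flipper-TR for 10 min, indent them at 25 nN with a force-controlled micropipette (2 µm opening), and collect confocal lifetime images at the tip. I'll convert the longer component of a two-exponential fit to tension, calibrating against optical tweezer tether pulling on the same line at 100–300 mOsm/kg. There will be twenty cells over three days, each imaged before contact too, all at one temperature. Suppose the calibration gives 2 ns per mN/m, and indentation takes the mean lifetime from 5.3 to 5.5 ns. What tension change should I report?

The arithmetic is 0.2 ns divided by 2 ns per mN/m, so the question is whether that slope applies at your tip.

Flipper-TR senses lipid packing, which means that a change in lipid order could masquerade as tension. However, tension-driven changes in packing are how the probe works, and your calibration on the same line already includes them. To mislead you, indentation would have to cause a separate change in order worth much of the 0.2 ns. With temperature fixed and each cell serving as its own baseline, the main sources of such differences are controlled. Local lipid sorting remains possible, but a micron-scale tip imposes gentle curvature on a molecular scale, so I would not expect it to dominate.

Tether force also includes membrane attachment to the cortex, which osmotic treatment can alter. That limits the absolute accuracy of the slope and makes your scale one of apparent tension, but it is unlikely to reverse the result.

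I would report an increase of about 0.1 mN/m in apparent membrane tension at the tip, based on the osmotic tether calibration. Give the 0.2 ns shift alongside it, and propagate the uncertainty from both the paired lifetime differences and the slope.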